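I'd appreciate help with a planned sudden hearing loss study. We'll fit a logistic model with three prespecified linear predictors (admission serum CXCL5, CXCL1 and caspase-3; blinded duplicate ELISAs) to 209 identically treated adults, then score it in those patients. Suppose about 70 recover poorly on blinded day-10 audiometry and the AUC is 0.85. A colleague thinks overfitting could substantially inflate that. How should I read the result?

Your colleague is right that a model scored on its own training patients tends to look better than it is, so the question is by how much. You have about 70 poor recoveries and 139 better ones to estimate three slopes, or roughly 23 events per predictor. With the predictors and their linear form fixed beforehand, the model has little freedom to chase noise.

We can set the noise beside the signal. An AUC of 0.85 corresponds to a separation between groups of roughly 1.5 standard deviations, or a squared separation of about 2.15. Fitting three predictors adds, by chance, roughly 3 × (1/70 + 1/139), or 0.06, to that squared figure. Allowing also for slightly imperfect weights in new patients, I would expect AUC optimism of about 0.01, perhaps 0.02. To turn a mediocre 0.75 into your result, it would need to be five to ten times larger. Ordinary sampling uncertainty matters more, with a standard error of about 0.03.

A few extreme cytokine values could also pull on the linear coefficients. That could affect the predicted probabilities, but AUC depends on ranks across about 9,700 patient pairs, and any one patient takes part in at most about 1.4% of them. A handful of unusual samples would not manufacture this result.

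I would read 0.85 as good discrimination of day-10 recovery in patients like yours, with a rough 95% interval of 0.79 to 0.91 and only slight inflation from overfitting. Bootstrap the fit and report the optimism-corrected AUC alongside it, which I expect to be about 0.84. Performance at other hospitals and added value over initial hearing loss are separate questions, but substantial overfitting is not a good reason to doubt this result.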